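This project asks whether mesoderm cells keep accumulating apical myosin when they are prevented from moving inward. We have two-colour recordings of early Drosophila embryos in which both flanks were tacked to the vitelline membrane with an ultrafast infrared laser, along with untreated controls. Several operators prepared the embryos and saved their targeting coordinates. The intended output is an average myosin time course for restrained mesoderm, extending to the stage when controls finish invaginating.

First, decide which frames really show restrained tissue, using each row's focal depth and its subsequent movement. A focus at the junction of epithelium and vitelline membrane gives attachment that should outlast invagination. A focus 2–5 μm beneath the tissue surface gives temporary resistance, after which more normal movement returns. Averaging all treated embryos could therefore mix blocked mesoderm with mesoderm that is moving inward, and a signal change following detachment could be mistaken for a response to restraint.

We will locate the saved coordinates relative to the surface, then inspect a full-length kymograph through each flank. Stillness at the outset will not qualify an embryo, since lateral cells normally start moving late. An embryo will contribute to the restrained average only until either row resumes ventral movement, because one free side can permit internalization. Later frames will be plotted separately, and we will report how many embryos remain at each time.

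No measured curve links depth to release time, and well-placed attachments can tear. Observed attachment will therefore decide inclusion.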